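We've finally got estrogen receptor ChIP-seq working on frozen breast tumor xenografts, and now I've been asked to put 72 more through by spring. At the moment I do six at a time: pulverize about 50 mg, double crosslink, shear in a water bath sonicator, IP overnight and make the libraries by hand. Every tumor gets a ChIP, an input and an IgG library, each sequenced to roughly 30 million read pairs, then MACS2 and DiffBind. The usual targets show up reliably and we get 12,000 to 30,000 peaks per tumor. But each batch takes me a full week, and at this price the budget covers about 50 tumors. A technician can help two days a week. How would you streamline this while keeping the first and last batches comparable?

I'd stop sequencing IgG for every tumor. MACS2 uses the input as its control, so IgG can become a qPCR check. That takes you from 216 libraries to 144, within the roughly 150 your budget covers, though you should allow for the extra antibody and chromatin preps. Keep ChIP depth as it is. If several tumors come from the same xenograft model, one pooled input per model saves more, but keep separate inputs wherever copy number may differ, including resistant derivatives.

Then move to six batches of twelve, using magnetic beads, strip tubes and a multichannel pipette. Have the technician pulverize tissue ahead, keeping it at minus 80, and make libraries in plates of 24 or 48 from stored ChIP DNA. If sonication limits you, shear in two runs of six with identical tube loading. A core facility is worth pricing if library prep remains the bottleneck.

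For comparability, leave fixation and shearing unchanged, reserve single lots of antibody, beads and library kit, and balance models and treatments across batches and sequencing runs. Include an aliquot of one pooled tumor powder in every batch, budgeting six extra ChIP libraries, to reveal drift. Put batch in the DiffBind design.

Before committing, rerun a few existing tumors through the analysis without IgG, and try one batch of twelve on spare tissue. In that rerun, call with and without input, using -f BAMPE for both, since a sparse or uneven input can add weak peaks. If it adds many flat, motif-poor ones, deepen or remake it, as you still need input for amplified regions.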